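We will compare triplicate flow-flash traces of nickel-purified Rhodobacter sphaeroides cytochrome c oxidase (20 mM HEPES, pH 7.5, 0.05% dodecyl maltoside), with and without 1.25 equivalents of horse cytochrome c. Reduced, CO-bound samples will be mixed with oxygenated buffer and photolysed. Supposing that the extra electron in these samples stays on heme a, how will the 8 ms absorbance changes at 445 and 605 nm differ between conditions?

The absorbance decrease at 8 ms will be smaller with cytochrome c at both wavelengths, and the proportional loss of amplitude will be much greater at 605 nm than at 445 nm.

Without cytochrome c, the fully reduced enzyme passes its four electrons to oxygen within a few milliseconds. Both hemes end up oxidized, giving the full decrease at each wavelength. Bound, reduced cytochrome c supplies a fifth electron through CuA. If that electron stays on heme a, this heme is reduced again at 8 ms and its share of the decrease is cancelled, while heme a3 still contributes its full share.

Heme a accounts for roughly 80% of the reduced-minus-oxidized signal at 605 nm, but only about a third at 445 nm. If a fraction f of the enzyme holds the electron there, the amplitude with cytochrome c divided by that without will be about 1 − 0.8f at 605 nm and 1 − 0.34f at 445 nm. For example, half occupancy would give ratios of roughly 0.60 and 0.83. An electron on heme a3 would instead suppress the 445 nm change more.

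Could detergent and lipid loss shift the redox potentials enough to mislead us? Such a shift could affect where the electron settles, but we are supposing that it settles on heme a, and the spectra report that location whatever its cause. The enzyme is also normally active in dodecyl maltoside, and both conditions share the same preparation and buffer, so the predicted difference stands.

We will normalize the traces to the amount of reacting enzyme, measure amplitudes from the level immediately after photolysis, subtract cytochrome c's own contribution and compare the triplicate means. A strongly diminished 605 nm change alongside a modestly diminished 445 nm change, with both giving the same f, will be read as retention on heme a.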